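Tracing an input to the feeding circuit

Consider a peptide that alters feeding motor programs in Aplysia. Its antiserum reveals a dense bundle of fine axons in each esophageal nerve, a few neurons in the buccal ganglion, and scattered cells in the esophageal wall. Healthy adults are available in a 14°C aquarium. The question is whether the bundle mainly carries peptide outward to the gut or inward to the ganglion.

Most people would first tie the nerve, fix it the next morning, and search for a bright collar of dammed peptide. They would probably find a normal-looking nerve. Although axonal transport is fast, the useful signal is a slow loss of staining from axons separated from their cell bodies, probably as they degenerate.

Allow three days, since even two is unreliable. Under anesthesia, tie one esophageal nerve tightly with 6-0 silk, halfway between the ganglion and the first branches. Close the wound, return the animal to its aquarium, and fix at 72 hours with both nerves attached to the ganglion.

After immunostaining, judge each segment against the untied nerve. Otherwise, a normal segment beside a faded one can pass for accumulation. A dim ganglion side means mostly peripheral cell bodies, and a dim gut side implies central ones. The connected segment need not brighten at all.

The evidence for this timing is modest and qualitative, so follow an unchanged result with a longer interval. Confirm the source by immunostaining biocytin backfills from several animals.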